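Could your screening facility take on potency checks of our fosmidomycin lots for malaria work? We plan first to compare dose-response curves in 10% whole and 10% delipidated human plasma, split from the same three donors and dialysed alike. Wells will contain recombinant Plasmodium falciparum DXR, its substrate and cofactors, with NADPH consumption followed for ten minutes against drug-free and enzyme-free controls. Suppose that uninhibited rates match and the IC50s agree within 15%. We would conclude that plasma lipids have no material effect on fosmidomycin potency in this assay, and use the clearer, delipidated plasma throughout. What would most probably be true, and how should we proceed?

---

Fosmidomycin is a small, very polar, charged phosphonate, so I would expect little partitioning into lipoproteins and similar potency in both plasmas. For your matching curves to mislead, something would have to conceal a real lipid effect.

Delipidation could change the concentration of divalent metal or binding proteins, offsetting an effect of lipid removal. But matched dialysis and supplied cofactors should even out the small solutes, fosmidomycin binds plasma proteins very little, and equal uninhibited rates argue against residual reagent harming the enzyme. A fortuitous cancellation across three paired donors seems remote. Turbidity or plasma enzymes consuming NADPH could distort the signal, but your enzyme-free wells would expose that background.

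Fosmidomycin can also inhibit DXR with a slow onset, making the IC50 depend on timing. That would apply equally in both plasmas and to every lot under a fixed protocol. Excess enzyme could make the curves reflect titration and hide an affinity difference, but there is little chemical reason to expect such a difference here. Effects on drug entry into infected red cells cannot arise with recombinant enzyme, and you have limited your conclusion to this assay.

I am therefore fairly confident that plasma lipids would have no material effect, with a difference under 15% being ordinary assay variation. I can't book facility work myself, but the plan is suitable for routine screening. Run the comparison and, if it comes out as described, use delipidated plasma for the lot checks.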